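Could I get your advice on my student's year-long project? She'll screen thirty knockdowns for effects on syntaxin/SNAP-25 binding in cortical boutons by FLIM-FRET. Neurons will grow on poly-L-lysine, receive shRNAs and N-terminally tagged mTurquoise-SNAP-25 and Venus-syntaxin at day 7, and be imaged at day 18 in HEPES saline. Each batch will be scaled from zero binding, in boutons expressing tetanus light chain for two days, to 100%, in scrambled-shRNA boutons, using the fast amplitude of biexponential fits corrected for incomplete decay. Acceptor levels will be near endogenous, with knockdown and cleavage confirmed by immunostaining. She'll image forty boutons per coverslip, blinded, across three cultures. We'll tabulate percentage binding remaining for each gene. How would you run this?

Every entry in the table depends on the two ends of the scale, so it helps to ask what the donor is bound to at each. In scrambled boutons, tagged SNAP-25 can be free, paired with syntaxin alone, or in a full SNARE complex with synaptobrevin. Either bound form can bring Venus close enough to contribute to the fast component.

Tetanus light chain cleaves synaptobrevin and leaves syntaxin and SNAP-25 intact. It stops release and prevents new productive ternary complexes, but the two labelled proteins can still pair, and binary complexes may even accumulate. Immunostaining could confirm complete cleavage while much of the binding remains. As an illustration, if the fast amplitude were 30% in controls and 24% with toxin, a knockdown lowering it to 27% would be tabulated as halving binding, although it removed about a tenth. If toxin raised the amplitude, the scale would invert.

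Other concerns look smaller. Incomplete decay matters for a long-lived donor like mTurquoise, but you correct for it. Unlabelled syntaxin and immature Venus hide some binding, which largely cancels in a relative comparison at similar expression. Near-endogenous acceptor levels limit chance FRET in the membrane, though they don't abolish it. Switching to a botulinum toxin would not guarantee a zero either, because the tagged fragments may still associate.

I would run the screen with one change: define zero in each batch using the same donor with a membrane-anchored Venus-syntaxin whose SNARE motif is disrupted, at matched bouton levels. That captures chance proximity and any fast component produced by the fitting itself. Establish it before starting the thirty knockdowns, checking that it reaches boutons and gives a lifetime close to donor alone. I am confident that tetanus toxin is an unsafe zero for this pair, though I can't predict how large the distortion would be.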